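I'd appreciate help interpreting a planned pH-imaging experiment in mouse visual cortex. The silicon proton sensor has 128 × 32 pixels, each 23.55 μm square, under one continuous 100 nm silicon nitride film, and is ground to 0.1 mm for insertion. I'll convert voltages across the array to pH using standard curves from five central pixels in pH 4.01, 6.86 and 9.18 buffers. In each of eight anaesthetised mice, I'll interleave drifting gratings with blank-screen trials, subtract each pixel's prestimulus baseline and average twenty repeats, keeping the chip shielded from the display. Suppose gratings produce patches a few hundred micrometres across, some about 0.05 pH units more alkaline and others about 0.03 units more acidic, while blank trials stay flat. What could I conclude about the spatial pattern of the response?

My first thought is that five central pixels might not represent the whole array. However, baseline subtraction removes each pixel's offset, leaving only differences in slope, which should be small under one continuous nitride film. Even a 10% slope error would turn 0.05 units into 0.045 or 0.055. It could neither reverse the sign nor create a response from nothing, so it cannot explain neighbouring alkaline and acidic patches.

I also wonder about electrical pickup, since the sensor measures potential. At roughly 50 to 55 mV per pH unit, these changes correspond to about 1.5 to 2.7 mV. Visually evoked field potentials are usually a few tenths of a millivolt and largely transient, so they are unlikely to account for the patches. Shielding deals with display light, and the flat blanks argue against drift.

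I would conclude that gratings evoke spatially heterogeneous extracellular pH changes in the sampled cortex, with distinct alkaline and acidic regions a few hundred micrometres across. Each spans roughly ten pixels, so it is comfortably resolved. The signs and layout are trustworthy, with slight uncertainty in the exact amplitudes, although the maps alone do not identify the cells or transport processes responsible.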